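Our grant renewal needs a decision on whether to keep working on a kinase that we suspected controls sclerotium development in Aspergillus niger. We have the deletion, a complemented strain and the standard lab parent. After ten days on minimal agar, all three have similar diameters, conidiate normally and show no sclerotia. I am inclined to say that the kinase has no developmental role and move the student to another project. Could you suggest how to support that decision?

Dropping the kinase now could discard a gene that is essential for sclerotia. Your parent makes virtually none under those conditions, so even a complete block would have gone unseen.

First get the parent to produce them. Pour fresh malt extract agar containing Triton X-100 at 1% by volume. Simply putting the detergent into your minimal recipe, or into complete medium, will not induce them. Plate all three strains at about 25–100 conidia per dish, with matching dishes lacking detergent, and keep them at 30°C in the same lighting. By the sixth day the parent should have many sclerotia around its colonies. Count them under a stereomicroscope, divide by the number of well-spaced colonies examined, and recheck at two weeks for a delay. Note colony size too, in case the deletion merely tolerates detergent badly.

The strength of induction is variable and not well quantified, so do three independent runs and compare within each. If the deletion grows adequately but makes fewer sclerotia, and complementation restores them, you have grounds to continue with a role in Triton-induced development. If the parent stays bare, the question remains open.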